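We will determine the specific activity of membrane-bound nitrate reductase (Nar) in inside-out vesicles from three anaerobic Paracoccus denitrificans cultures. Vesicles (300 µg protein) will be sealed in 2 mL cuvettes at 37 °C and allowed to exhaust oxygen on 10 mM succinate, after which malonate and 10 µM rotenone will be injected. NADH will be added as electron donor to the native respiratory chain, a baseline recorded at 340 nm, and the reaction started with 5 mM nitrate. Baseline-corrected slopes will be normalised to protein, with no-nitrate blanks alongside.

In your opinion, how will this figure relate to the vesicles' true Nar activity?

Let's imagine we finish with flat no-nitrate blanks and three cultures that agree, yet the figure is wrong. Working backwards, we see NADH loss only if electrons pass through complex I to ubiquinone, then to Nar and nitrate. Our blanks show that little happens without nitrate, but they cannot show that this route is open.

Could complex I simply be slower than Nar? In untreated vesicles that is possible, and we would underestimate Nar's capacity. Here, though, we have added rotenone, which blocks electron transfer from complex I to ubiquinone. Paracoccus complex I is rotenone-sensitive, and 10 µM should remove most of its activity. We have no substantial bypass to rely on, and any electrons from succinate that escape malonate would reduce nitrate without consuming NADH.

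So our figure will fall far below true Nar activity, probably close to zero, and will mostly reflect residual flow past rotenone. We should omit rotenone, keep malonate, and add rotenone only at the end of a run to confirm that the slope collapses. That gives us the NADH-to-nitrate rate of the native chain. For Nar's own capacity, we should bypass complex I with reduced methyl viologen under anoxic conditions.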